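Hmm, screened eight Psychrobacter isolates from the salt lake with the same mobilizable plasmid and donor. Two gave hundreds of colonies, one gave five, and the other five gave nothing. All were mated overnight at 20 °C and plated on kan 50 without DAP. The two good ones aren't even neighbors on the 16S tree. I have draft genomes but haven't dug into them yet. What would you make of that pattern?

My best bet is differences in restriction and other defense systems. These are gained and lost so readily that they often ignore the 16S tree.

First, restreak and PCR a few colonies for the plasmid, especially the five, which could be spontaneous resistant mutants. Assuming your donor needs DAP, carryover is unlikely. Then I'd consider these in order:

1. Defenses destroy the incoming DNA. Run the genomes through DefenseFinder or PADLOC and compare with REBASE, looking for systems absent from the two good isolates. Removing recognition sites or premethylating the plasmid can get around restriction.
2. The plasmid can't be maintained, because its replicon doesn't work in that isolate or a resident plasmid is incompatible. Even broad host range pBBR1 may not replicate in some Psychrobacter, though results vary between labs. Look for related rep genes, and check by mating your plasmid alongside a shuttle with a native Psychrobacter replicon unrelated to the resident ones.
3. The conditions suit only some isolates, since salt needs, growth rate and kanamycin sensitivity can vary. Measure MICs, select at two to four times the MIC, and incubate for a week or more.

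The quickest test is to repeat the matings with recipient counts and unmated controls, adding a suicide transposon vector with the same marker. Low recipient counts implicate the conditions. Transposon colonies without plasmid colonies suggest a maintenance problem, while failure of both suggests defense or poor transfer.

If you just need a workable host, take the two good ones and move on.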